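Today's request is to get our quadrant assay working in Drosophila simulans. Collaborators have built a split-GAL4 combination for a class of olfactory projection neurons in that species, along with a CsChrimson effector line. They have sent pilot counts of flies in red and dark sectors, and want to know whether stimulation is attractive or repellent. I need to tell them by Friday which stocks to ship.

What would these flies do under red light if the projection neurons stayed unstimulated? The pilot counts can't tell me. In melanogaster, empty split-GAL4 animals with the effector can gather in red light, even when empty GAL4 animals don't. That finding has a slender basis, and I don't know whether it carries across species. It does mean I can't assume zero or accept just any control.

The shipment therefore needs a simulans stock with both enhancerless hemidrivers, ideally in the same landing sites, even if they have to build it. I'll cross it to their effector and alternate those offspring with the experimental flies, on identical retinal food and LED settings.

For each group I'll take (lit − dark) / total, averaged across the two lighting arrangements. Swapping deals with a favourite side of the arena, but light-seeking flies will simply follow the swap. My answer will be the experimental mean minus the control mean, with a Welch interval across groups.

I'll also warn them that if the controls seek the light, a fifty-fifty split in their line could mean repulsion.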